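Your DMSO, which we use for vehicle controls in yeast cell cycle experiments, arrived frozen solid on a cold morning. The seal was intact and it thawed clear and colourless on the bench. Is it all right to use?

Yes, it's fine to use. Pure DMSO freezes at about 18.5 degrees Celsius, so it often arrives solid in cool weather, and freezing and thawing don't harm it. An intact seal and a clear, colourless liquid are just what you want to see.

Make sure it has melted completely, swirl it, and let the bottle reach room temperature before opening, since DMSO readily absorbs moisture. Store it tightly capped at room temperature, away from light. If it freezes again, thaw it on the bench or in a water bath at 25 to 30 degrees with the cap kept dry.

Use it in your vehicle controls as usual, at the same final concentration as in the treated cultures, typically 1% or less for yeast.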